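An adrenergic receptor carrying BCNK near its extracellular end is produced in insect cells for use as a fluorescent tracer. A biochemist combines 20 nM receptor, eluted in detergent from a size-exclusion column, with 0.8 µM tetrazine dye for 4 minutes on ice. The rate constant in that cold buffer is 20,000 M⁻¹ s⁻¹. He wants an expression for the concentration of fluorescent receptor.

The receptor came off a column before meeting the dye, so both reactants diffuse freely. This determines which model applies. On intact cells, a short burst followed by sluggish labeling can leave only around a fifth of sites filled, and yield must be measured against a brightness-calibrated reference. Labs disagree on how general that behavior is, so test it whenever you stain cells. For this isolated receptor, the ordinary derivation holds.

Let U be the concentration of unreacted receptor and D the dye concentration. Each reaction consumes one of each, so dU/dt = −kDU.

Dye starts in 40-fold excess and can fall by no more than 2.5%. Treating D as constant and integrating gives U = U₀ exp(−kDt).

Every receptor lost from U becomes fluorescent, so the labeled concentration is L = U₀[1 − exp(−kDt)].

Substitution gives kDt = 20,000 × (0.8 × 10⁻⁶) × 240 = 3.84. The predicted yield is therefore about 98%, or 19.6 nM.

He can use this estimate without any live-cell correction, then clean up and check the conjugate in the normal way.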